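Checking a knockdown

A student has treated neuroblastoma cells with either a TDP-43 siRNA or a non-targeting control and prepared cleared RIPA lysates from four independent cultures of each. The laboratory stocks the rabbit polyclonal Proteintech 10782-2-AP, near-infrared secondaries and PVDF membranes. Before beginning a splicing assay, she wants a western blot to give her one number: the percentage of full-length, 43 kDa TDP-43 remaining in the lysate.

Use the Proteintech antibody already in stock. It detects full-length TDP-43 well, and that band supplies the whole answer.

Antibody choice becomes critical when the target is the scarce endogenous 35 kDa fragment. The polyclonal can miss that species despite an overlapping immunogen, concealing even a fall of more than half after GSK3 inhibition. Such work should begin with Abcam ab57105, checked on your own control lysate because results differ between laboratories. Here the fragment never enters the calculation, so buying another antibody gains nothing.

Separate equal amounts of protein on a 4–12% gel, wet-transfer to PVDF, and probe with the polyclonal followed by an anti-rabbit secondary. Image the membrane so that neither the 43 kDa band nor the loading control saturates. Subtract local background from both, and divide the TDP-43 signal by the loading control in each lane. Then calculate:

Percentage remaining = 100 × normalised knockdown signal / normalised non-targeting signal.

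Report all four values with their mean and spread.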